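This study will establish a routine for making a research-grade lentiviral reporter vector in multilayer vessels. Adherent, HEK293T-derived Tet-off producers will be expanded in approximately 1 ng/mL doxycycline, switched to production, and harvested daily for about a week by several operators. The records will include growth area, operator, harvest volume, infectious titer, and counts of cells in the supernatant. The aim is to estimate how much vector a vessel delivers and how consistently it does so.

An estimate based on early titers from rinsed vessels could overstate sustained output and blame the cells for variation introduced by handling. Rinsing can give a strong initial peak, yet tends to reduce and scatter full-run totals, probably in part by loosening the monolayer.

Vessels will therefore be induced without a rinse. Operators will drain gently and immediately add warm, doxycycline-free complete medium, pouring slowly to 0.16–0.24 mL/cm². Medium will be discarded and replaced at 24 hours. These two exchanges dilute the drug sufficiently. Daily collection will run from 48 hours until substantial detachment.

The primary endpoint will be Σ(titer × harvest volume) / growth area, calculated per vessel. We will report its mean and spread across replicates, alongside operator, harvest number, and detached-cell counts. Vessels that fail early through detachment will stay in the analysis with their actual totals. Single-layer estimates will be confirmed at production scale.

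Because the supporting evidence is limited, no particular benefit is assumed. Delayed induction in intact monolayers will trigger a matched comparison with rinsed vessels, using the same endpoint.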